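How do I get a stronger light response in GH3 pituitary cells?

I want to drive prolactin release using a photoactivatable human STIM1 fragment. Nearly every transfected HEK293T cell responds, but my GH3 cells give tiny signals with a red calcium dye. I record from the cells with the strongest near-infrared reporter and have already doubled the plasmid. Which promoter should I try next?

Record the dim cells too, and plot each cell's response against reporter brightness. Your actuator depends on native Orai channels, and raising its expression can shrink the response, whatever happens in HEK293T. You may be choosing your worst responders.

Include barely positive cells and nonresponders. Take F0 before blue illumination, calculate (F − F0)/F0 at about 100 seconds, inspect the plot, and test the correlation two-sided. Plot F0 against brightness as well, since an elevated baseline makes normalized responses look small.

If responses fall with brightness, use less plasmid or put human Orai1 on the same transcript as the actuator. Keep both partners human, because mixed human and fly pairs do not work. Run that construct beside your current one and look for recovery in the bright cells. Good responses at all brightness levels are the goal, so the slope need not turn positive.

This behavior is known from one β-cell line and may not apply to GH3. Your plot will tell you before you spend time on promoters.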